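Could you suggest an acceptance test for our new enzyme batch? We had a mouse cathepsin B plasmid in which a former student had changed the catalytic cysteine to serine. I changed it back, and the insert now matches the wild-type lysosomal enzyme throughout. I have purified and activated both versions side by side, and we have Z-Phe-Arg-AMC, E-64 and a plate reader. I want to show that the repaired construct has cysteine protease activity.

Use the standard E-64 test. It can mislead when cysteine is restored in a naturally inactive paralog, whose other substitutions may weaken inhibitor binding. Your repair recreates ordinary wild-type cathepsin B, so expect normal sensitivity.

Preincubate the enzyme in assay buffer containing 2 mM DTT for fifteen minutes with 10 µM E-64 or vehicle, then add substrate. Divide the inhibited initial slope by the vehicle slope, both blank-subtracted. Accept the batch if clear activity is almost abolished and the serine version stays at background. Investigate substantial surviving activity as possible contamination or spoiled inhibitor.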